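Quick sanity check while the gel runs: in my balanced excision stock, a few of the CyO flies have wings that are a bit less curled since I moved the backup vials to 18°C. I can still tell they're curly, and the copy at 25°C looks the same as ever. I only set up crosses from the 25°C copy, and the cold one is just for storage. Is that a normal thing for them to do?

Yes, that's normal. The Curly phenotype is temperature sensitive, and flies raised at 18°C often have a weaker curl than those raised at 25°C. Since your warm copy looks the same as ever and supplies all your crosses, there's nothing to change.

If you ever need the backup, raise a generation at 25°C before sorting by wings, because weak Curly can be mistaken for straight. Adults keep the wings they eclosed with, so it's their offspring that will show the full curl again.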